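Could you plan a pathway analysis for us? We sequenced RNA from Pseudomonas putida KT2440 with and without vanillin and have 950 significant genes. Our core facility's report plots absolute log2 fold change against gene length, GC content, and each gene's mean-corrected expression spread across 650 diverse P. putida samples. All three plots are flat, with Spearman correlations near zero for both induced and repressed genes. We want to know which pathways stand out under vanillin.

Rank the genes by their ordinary signed log2 fold changes and run preranked gene set enrichment. Your data need no extra correction first.

Such a ranking can mislead when genes that vary widely across conditions also show the largest changes in the experiment. Habitual responders then crowd out constrained pathways, and the remedy is to regress that variability, called transcriptional plasticity, out of the fold changes. Your facility's third plot tests exactly this relationship, using a large and varied collection from the right species. It is flat in both directions, so there is no trend to remove.

Match your gene identifiers to a current KT2440 pathway annotation, sort from most induced to most repressed, and fix the pathway cutoff in advance, for example at adjusted P < 0.1. Run a Wald statistic ranking as well to see whether noisy estimates affect the conclusions. For each hit, report its direction, enrichment score, and the genes driving it. Then confirm the pathways you intend to pursue in fresh cultures.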